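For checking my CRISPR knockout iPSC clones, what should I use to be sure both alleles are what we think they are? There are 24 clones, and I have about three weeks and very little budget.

I'd use PCR and Sanger sequencing on all 24, then check the best four to six for a hidden allele. Assuming you made small indels with one guide, this fits in three weeks.

- In week one, amplify 500 to 800 bp around the cut from each clone and the parental line, check it on a gel, and sequence with a primer 150 to 250 bp from the cut. Analyze the traces with ICE or TIDE, which are free. Favor clones with two different frameshifts at roughly 50:50, because you have then seen both alleles. Three alleles or uneven proportions suggest a mixed clone that needs subcloning.
- In week two, test any apparently homozygous clones, since a large deletion, insertion or loss of heterozygosity can make one allele look like two. Run a 3 to 5 kb PCR across the site, plus copy number qPCR close to the cut against a two-copy reference. Copy-neutral loss passes both tests, so also sequence nearby SNPs that are heterozygous in the parent.
- In week three, confirm protein loss by western blot or flow cytometry if iPSCs express the gene, ideally with an antibody binding downstream of the cut. Exon skipping or a later start codon can rescue a frameshift, and mRNA levels alone won't settle it.

If traces are unreadable, clone the PCR product and sequence about eight colonies, or send it for nanopore amplicon sequencing, which is often cheap and reads each allele separately. Barcoded Illumina amplicons are better if you can share someone's run. For a two-guide deletion, screen with one PCR across the deletion and another inside it, then sequence the junction. Skip T7E1, which can't tell you the genotype.

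Order all the primers now and freeze every clone while you screen. Keep two or three independent knockouts and an unedited sibling, and karyotype them before major experiments. If the gene is X-linked in a male line, expect only one allele.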